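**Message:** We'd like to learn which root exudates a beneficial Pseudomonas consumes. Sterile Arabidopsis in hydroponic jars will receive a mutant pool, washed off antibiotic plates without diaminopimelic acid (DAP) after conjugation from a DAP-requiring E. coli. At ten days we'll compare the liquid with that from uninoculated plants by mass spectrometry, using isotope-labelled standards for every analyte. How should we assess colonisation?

**Reply:** Ion suppression would be most people's first worry, but your labelled standards correct for it.

Less obvious is that you rely on starvation to dispose of one microbe, then move the whole harvest somewhere almost free of rivals. Starved cells aren't necessarily dead, and they may scavenge what they lack from their neighbours.

Your E. coli probably shares the mutants' resistance, and any that stayed active in the jars could consume sugars and organic acids. Your list of Pseudomonas substrates would then be too long. On roots this is only a suspicion, but donors can survive this selection and turn up in germ-free mice.

So assess both species, because Pseudomonas primers would tell you nothing about the donor. Plate the final inoculum with and without DAP under conditions that exclude your recipient. Air won't do that here, so try anaerobic glucose plates without nitrate, validated on each parent. Then test roots and liquid by shotgun profiling or E. coli qPCR, even if the plates are bare, including sterile plants, extraction blanks and a donor-spiked sample. Should culture and donor markers confirm a positive, repeat the key measurements with pure Pseudomonas before calling anything its substrate.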